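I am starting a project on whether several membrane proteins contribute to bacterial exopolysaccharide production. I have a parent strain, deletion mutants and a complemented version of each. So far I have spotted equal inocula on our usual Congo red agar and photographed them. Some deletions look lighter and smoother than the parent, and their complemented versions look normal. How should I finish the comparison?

Measure each strain's survival on Congo red, and confirm its appearance with two other stains, before assigning any exopolysaccharide (EPS) phenotype. Ordinary staining doses of 20–30 µg/mL can inhibit cells with damaged envelopes. Sparse growth looks pale, and complementation reverses that as well.

Plate tenfold dilutions on matched agar with and without dye, using three replicates. Express the viable count with dye as a fraction of the count without it, correcting for dilution. Dividing the parent's fraction by a mutant's gives fold sensitivity. Spots alone are too crowded to reveal losses reliably.

Next, grow all strains and an EPS-deficient control on calcofluor white and, separately, trypan blue. Try 50 and 20 µg/mL respectively, adjusting for your species until growth is comparable. The control should stain poorly.

Report reduced EPS when several stains weaken at comparable growth. Report dye sensitivity without a detectable EPS defect when survival falls but the other stains hold. A strain may have both defects, and these qualitative stains can overlook small changes. Evidence across species is sparse, so test every deletion.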